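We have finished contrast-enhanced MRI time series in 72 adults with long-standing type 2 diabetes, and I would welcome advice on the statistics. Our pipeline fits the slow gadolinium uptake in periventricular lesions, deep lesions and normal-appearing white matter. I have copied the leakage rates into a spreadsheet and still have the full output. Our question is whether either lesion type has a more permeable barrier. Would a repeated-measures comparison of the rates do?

That would compare leakage per volume of tissue. Your rate, the Patlak slope PS, depends on how much vessel wall is present as well as how permeable it is.

First, exclude cerebrospinal fluid, especially beside the ventricles, and refit the mean regional curves, saving plasma volume (vp) too. Summarise vp by region, since some groups find it raised in lesions and others find it reduced. Check that PS against vp looks linear, with shared ranges and similar gradients.

Next comes the essential step. Run `mmrm(PS ~ region + us(region | id), data = d)`, then add `+ vp`. Publish the contrasts side by side with confidence intervals and the effect of vp.

A persisting excess points towards higher permeability without establishing it. A lost excess leaves the question open, because sparse, dilated lesion vessels can carry plenty of plasma behind little wall. Settling it requires dividing PS by an independent surface estimate.

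Finally, test robustness by matching tissue depth, adding age, sex and vascular risks, separating personal mean vp from regional deviations, and trying extended Tofts.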